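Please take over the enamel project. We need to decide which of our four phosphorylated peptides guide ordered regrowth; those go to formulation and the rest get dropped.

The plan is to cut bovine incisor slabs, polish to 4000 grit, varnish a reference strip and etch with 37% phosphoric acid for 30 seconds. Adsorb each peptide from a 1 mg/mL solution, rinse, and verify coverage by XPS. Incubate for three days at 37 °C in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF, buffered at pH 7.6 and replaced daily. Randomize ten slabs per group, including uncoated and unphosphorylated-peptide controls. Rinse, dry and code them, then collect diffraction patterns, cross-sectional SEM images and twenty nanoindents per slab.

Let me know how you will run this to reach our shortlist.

This plan assumes that a good peptide will impose order however fast mineral arrives. That feels safe, since enamel is already aligned and fluoride favours apatite. But can an adsorbed film compete with precipitation from 2.58 mM calcium and 1.55 mM phosphate at pH 7.6?

Theory leaves that open. Experimental evidence on such coatings, though limited, shows that this strongly supersaturated buffer can leave coated and uncoated enamel equally disordered, while artificial saliva lets the same coatings grow ordered rods. We would risk discarding working peptides.

I would run all groups in artificial saliva for six days at 37 °C, replaced daily, after checking that it stays clear for 24 hours without enamel. We should shortlist on aligned growth and hardness recovery there.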